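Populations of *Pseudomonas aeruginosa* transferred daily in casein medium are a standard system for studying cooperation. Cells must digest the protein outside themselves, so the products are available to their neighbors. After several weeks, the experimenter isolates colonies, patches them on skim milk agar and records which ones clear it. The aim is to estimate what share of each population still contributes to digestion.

A normal halo does not establish cooperation. Clearing mainly reports the endoprotease LasB, whereas growth on casein also requires the secreted aminopeptidase PaAP, which depends on both LasR and RpoS. Mutants lacking RpoS clear milk while exploiting their neighbors' aminopeptidase, and they can make up a quarter of a population.

Therefore, patch every isolate on ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as the sole nitrogen source. Include wild-type, lasR and rpoS controls. Read after 24 hours at 37°C, counting marginal growth as negative. Halo formers that fail are provisional rpoS-type cheaters. Reserve the name cooperator for isolates that clear milk, grow on NAG and grow on 0.1% adenosine as sole carbon source within 48 hours.

Validate representatives of every class, including apparent cooperators. A cheater grows poorly alone on casein but gains on a cooperator over 24 hours when introduced at 1:99.

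The NAG test rests on limited evidence from PAO1, and its mechanism is unknown. In other strains, check it against rpoS sequences and casein growth.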